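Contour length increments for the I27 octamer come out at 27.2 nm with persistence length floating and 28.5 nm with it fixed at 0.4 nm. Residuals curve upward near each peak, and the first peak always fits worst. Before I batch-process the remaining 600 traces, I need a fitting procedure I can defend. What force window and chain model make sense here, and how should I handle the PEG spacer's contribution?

I'd fit a worm-like chain for the protein in series with a two-state freely jointed chain for PEG, over roughly 30 to 150 pN, with one persistence length shared across all peaks.

Your symptoms fit unmodelled PEG. In water it lengthens through a conformational transition over this force range, which a single worm-like chain cannot describe. The first peak suffers most because PEG makes up most of the compliant tether there. Floating persistence length absorbs the error and trades off against contour length, so 28.5 nm being nearer the expected 28 to 28.5 nm doesn't validate that fit.

- Convert to tip-sample separation by subtracting cantilever deflection, and set the baseline after detachment.
- Add the protein and PEG extensions at equal force. Use the Bouchiat-corrected worm-like chain, since the simple interpolation formula errs by several percent.
- Fix PEG at the standard Oesterhelt values: Kuhn length 0.7 nm, monomer lengths 0.28 nm helical and 0.358 nm planar, and a free energy difference of 3 kT. Fit the monomer number once per trace, because PEG is polydisperse, and check it against your spacer (about 114 for 5 kDa).
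- Estimate the shared persistence length from 30 to 50 clean traces, expecting about 0.35 to 0.5 nm, then freeze it and fit one contour length per peak.
- Stop each fit before the rollover near rupture. I27 has an intermediate above about 100 pN that adds roughly 0.7 nm per folded domain, so it also distorts early peaks most.

On that pilot set, repeat with a 100 pN ceiling. If the first peak improves, the intermediate matters, and I'd adopt the lower ceiling. If only its low-force part misfits, suspect surface adhesion and exclude that increment by a preset rule.

Run the batch once residuals are flat and increments no longer trend with peak number. Bootstrap uncertainties by trace, and report the shift between windows as systematic error. If PEG length won't converge, fix it at nominal and fit an offset.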